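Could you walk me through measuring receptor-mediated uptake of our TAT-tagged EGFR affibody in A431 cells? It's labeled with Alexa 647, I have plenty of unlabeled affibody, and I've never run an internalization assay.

Use flow cytometry to compare uptake with and without excess unlabeled affibody. TAT enters cells independently of EGFR, so total uptake overstates the receptor's share. The blocker should be TAT-free, or it may compete for both routes.

1. Seed 100,000 cells per well in 24-well plates the day before. Plan triplicates, blocked and unblocked, at 37°C and on ice, plus unstained cells.
2. Serum-starve for two hours in medium with 0.5% BSA, adding 5 µM blocker to the blocked wells for the last 30 minutes. Prechill the ice plate.
3. Add 20 nM conjugate, keeping the blocker present, for 15, 30, 60 and 120 minutes. Stagger the starts so everything finishes together.
4. On ice, wash three times with 0.5 mg/mL heparin in PBS to remove surface TAT, then twice for two minutes with 0.2 M glycine, 0.15 M NaCl, pH 2.5. Rinse with PBS.
5. Trypsinize, quench and run with a viability dye. Don't fix, because fixation redistributes TAT.
6. Subtract blocked from unblocked median fluorescence at each temperature. The 37°C difference minus the ice difference estimates blockable internalization.
7. Do the same on EGFR-negative cells, ideally an A431 knockout, since even TAT-free blocker might reduce the conjugate's nonspecific uptake. Subtract any blockable internalization there from the A431 value to estimate the receptor-mediated part. Without this control, report it only as "blockable".

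Pilot the 60-minute point first. Ice samples should sit near unstained, and if they don't, improve the stripping. If blocking barely helps, try labeled TAT-free affibody: good blocking there suggests TAT dominates your conjugate's uptake, so drop to 2 to 5 nM.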